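Passing one step says too little when success takes several. I've been reading about Pseudomonas mutants that clear milk agar with one secreted enzyme but rely on neighbours for a second. Counting clear zones makes too many of them look self-sufficient.

Hydra offers a similar trap. Gadolinium increases the cups that engulf fluid, without detectably increasing dye-filled vesicles; perhaps cups abort, or perhaps the dye is hidden. Each early sign promises more than the later measurement delivers.

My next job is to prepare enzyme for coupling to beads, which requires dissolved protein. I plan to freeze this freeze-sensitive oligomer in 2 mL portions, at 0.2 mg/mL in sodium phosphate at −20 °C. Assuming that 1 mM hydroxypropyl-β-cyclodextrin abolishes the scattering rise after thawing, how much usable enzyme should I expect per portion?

The abolished rise is my clear zone, or my cup count. It shows that aggregates aren't enlarging, whereas I also need them never to have formed. Writing down 0.4 mg could leave me with nearly bare beads.

I can't predict recovery from flatness, or from the dose. Low doses help some proteins, but in these conditions an enzyme can lose about 95% at 1 mM and require 75 mM for full protection. I'll enter the yield as unknown, freeze a series from 0.1 to 100 mM, and ultracentrifuge the thawed samples. Remaining absorbance divided by never-frozen absorbance, times 0.4 mg, will give my yield, and I'll use the dose where the loss disappears.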